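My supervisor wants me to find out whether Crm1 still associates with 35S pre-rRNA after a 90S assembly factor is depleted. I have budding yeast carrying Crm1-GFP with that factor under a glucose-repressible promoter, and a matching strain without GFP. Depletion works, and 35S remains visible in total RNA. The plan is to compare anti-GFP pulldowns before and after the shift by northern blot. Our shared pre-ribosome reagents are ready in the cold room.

To see a loss, I first need a signal in undepleted cells. Our shared Tris/acetate/magnesium/Triton buffer is fine for assembly factors, but with Crm1 it could leave both conditions blank.

So the essential job is making 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease inhibitors. The EDTA won't prevent recovery, and I can skip adding Ran.

After five minutes' chilling with 0.1 mg/ml cycloheximide, I'll break cells in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA and 1 mM DTT, keeping the same cycloheximide concentration. Each tube gets 250 µl cleared extract (15 A260 units), 500 µl phosphate buffer, RNase inhibitor, NP-40 to 0.2% and 25 µl beads. Two hours at 4°C and four washes in phosphate buffer with 0.2% NP-40 follow. I'll reserve a fifth to check bait and take RNA from everything else.

Undepleted cells should yield 35S, 27S and 20S above the no-GFP strain. This recipe hasn't been widely validated, so I'll pilot both complete buffers on one undepleted extract.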